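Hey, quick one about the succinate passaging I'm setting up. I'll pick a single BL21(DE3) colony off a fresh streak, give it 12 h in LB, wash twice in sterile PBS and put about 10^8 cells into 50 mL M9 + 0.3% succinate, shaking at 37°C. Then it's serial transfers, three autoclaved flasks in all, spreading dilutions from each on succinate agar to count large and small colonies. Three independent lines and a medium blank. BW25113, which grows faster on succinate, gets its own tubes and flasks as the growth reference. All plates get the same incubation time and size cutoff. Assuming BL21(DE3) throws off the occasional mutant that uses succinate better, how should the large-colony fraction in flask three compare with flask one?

With 10^8 cells going in, a few better succinate users may already be present from the LB culture, so your lines could get different head starts. That would erase the rise only if mutants had already taken over by the time you sample flask one. That flask allows very roughly eight or nine population doublings, and mutants start as a tiny minority. They could become noticeable if the parent lags badly, but further transfers should keep enriching them.

So expect a higher large-colony fraction in flask three, quite possibly a majority, with the timing and final percentage varying among lines. Stray BW25113 would also give large colonies, but with separate vessels, a single-colony start and a clean blank, it is an unlikely explanation for a rise in all three lines. Washing removes meaningful LB carryover, and your fixed incubation time and size cutoff make the plates comparable. Go ahead as planned, and plot each line separately so you can see when its mutants take off.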